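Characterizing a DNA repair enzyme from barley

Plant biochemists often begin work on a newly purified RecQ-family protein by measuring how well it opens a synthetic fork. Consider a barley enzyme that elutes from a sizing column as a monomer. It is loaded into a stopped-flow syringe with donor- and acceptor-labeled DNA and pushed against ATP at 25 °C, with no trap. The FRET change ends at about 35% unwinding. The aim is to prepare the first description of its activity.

Before calling such a protein weak or partly inactive, exchange the positions of ATP and DNA. Prior contact with ATP can raise a helicase's plateau around twofold, and a tidy trace gives no warning of the shortfall. This behavior is known from one yeast enzyme, so it must be checked directly in a plant protein.

First, and most importantly, collect two matched sets of shots. Mix enzyme and fork with ATP for one set. Mix enzyme, ATP and magnesium with fork for the other. Allow five minutes of preincubation at the assay temperature in each case. Suitable final concentrations are 100 nM helicase, 2 nM fork, 2 mM ATP and 10 mM magnesium.

Second, try shorter and longer preincubations and a range of ATP concentrations, since activity may pass through a maximum. Multiply basal kcat by the syringe enzyme concentration and the waiting time to estimate the ATP already hydrolyzed.

Third, obtain rates and total yield, A1 + A2, from F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. Discard the second exponential if it adds nothing. Confirm that an ATPase-dead variant loses any advantage.

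Fourth, assay column fractions individually. Elution as a monomer does not rule out the effect, which may involve reorganization, thermal stabilization or avoidance of unproductive binding.

Fifth, change the lengths of the 3′ loading tail and the 5′ tail, because both can strongly influence yield.

Sixth, challenge preloaded complexes with ATP plus excess single-stranded DNA. A collapse in amplitude indicates that most product requires repeated binding. ATP-first shots include the binding step and cannot stand in for this experiment.

If the two arrangements give the same answer, turn to inactivation, ATP depletion and reannealing, bearing in mind that strands added to prevent reannealing can also capture enzyme. The published description should present each plateau as a yield for a named substrate, mixing order and turnover regime.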